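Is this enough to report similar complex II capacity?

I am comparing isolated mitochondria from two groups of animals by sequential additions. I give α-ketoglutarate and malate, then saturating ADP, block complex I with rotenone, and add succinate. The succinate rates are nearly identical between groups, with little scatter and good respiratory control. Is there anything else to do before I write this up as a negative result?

Yes, repeat it with glutamate. Your quality checks would all pass if both groups were being held down by the same inhibitor, and rotenone does not fully protect you from that. Through aspartate aminotransferase, α-ketoglutarate promotes formation of oxaloacetate, which blocks succinate dehydrogenase. Glutamate drives the reaction the other way. This is the likely reason that succinate rates can be lower by 40% or so, sometimes more, with your substrates, and that a gap of about a fifth can disappear.

Use 10 mM glutamate with 2 mM malate and no α-ketoglutarate. Follow with 2 mM ADP, 10 mM pyruvate, roughly 1.5 µM rotenone and 10 mM succinate, titrating to make sure these suffice. Compare the absolute plateaus.

Support for this is limited to mouse brain, so test both starting mixtures on each of your preparations. Don't multiply your old values by a correction factor, as the groups may be unequally suppressed.

If you cannot repeat, describe the result as succinate-supported respiration in the presence of α-ketoglutarate, malate and rotenone, and say that inhibition may have hidden a difference.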